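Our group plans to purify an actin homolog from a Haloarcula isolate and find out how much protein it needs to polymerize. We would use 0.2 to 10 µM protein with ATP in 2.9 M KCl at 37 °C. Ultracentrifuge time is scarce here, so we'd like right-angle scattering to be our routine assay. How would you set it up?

Book one pelleting run first, because a flat scattering curve could make you discard a working protein. Salactin, the Halobacterium salinarum homolog, pellets with ATP at your salt concentration but can fail to scatter without PEG. With PEG 8000, its optical critical concentration is close to its PEG-free pelleting value. That agreement is established for Salactin, so treat the recipe as a starting point for yours.

For the reference, incubate your series without PEG in 2.5 mM MgATP for three hours at 37 °C. Spin at that temperature for 30 minutes at 436,000 × g, and note the concentration where pelleting begins.

For scattering, prepare the same dilutions with 17.6% PEG 8000 and 3 mM MgATP. Incubate them likewise, read at 315 nm and 90°, subtract the blanks, and find where the curve turns upward. Carry ADP and protein-free samples in the same PEG and KCl to reveal aggregates or salt crystals.

If the two apparent thresholds agree, adopt scattering in PEG for routine work. If they differ, use the pelleting value.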